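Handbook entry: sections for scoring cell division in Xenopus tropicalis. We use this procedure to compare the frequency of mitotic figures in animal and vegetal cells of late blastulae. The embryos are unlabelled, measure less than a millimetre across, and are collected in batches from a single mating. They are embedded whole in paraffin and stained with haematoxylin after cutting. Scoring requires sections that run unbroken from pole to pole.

1. Fix in MEMFA for at least an hour to preserve structure, then keep in 70% ethanol for 24 hours to begin dehydration.
2. Use absolute ethanol, then absolute isopropanol, for one hour each, because residual water hinders clearing.
3. **Leave in pure xylene overnight, for 12–16 hours, at room temperature.** This is the key step. The embryos' size and xylene's reputation for embrittling tissue both suggest about 30 minutes, but long clearing is reported to improve cutting of yolk-rich Xenopus stages. Dense yolk may hold on to alcohol that would otherwise keep wax from penetrating.
4. Infiltrate with paraffin for one hour at 65°C, embed, and cut at 8–10 μm. The benefit has not been shown with longer spells in hot wax.
5. Examine spare embryos first for retained vegetal yolk, an intact blastocoel roof and readable nuclear staining. The evidence for step 3 is informal, and the stain needs its own check.
6. If centres crumble, investigate incomplete dehydration, clearing or infiltration first. Reducing the xylene could make the damage worse.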